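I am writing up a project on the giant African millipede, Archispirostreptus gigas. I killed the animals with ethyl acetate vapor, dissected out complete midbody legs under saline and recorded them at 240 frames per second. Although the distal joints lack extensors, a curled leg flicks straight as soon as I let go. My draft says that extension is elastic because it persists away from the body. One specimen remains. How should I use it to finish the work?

Spend it on testing that sentence, because the likelier cause is hydraulic. A millipede's constricted coxa appears to retain hemolymph even without a clot or clamp, so curling the leg can itself supply the pressure that straightens it.

Record several legs in place, with and without squeezing the trunk, and again after detachment. Examine each coxal opening and log the order of bends, watching for the fading response of a leak.

Then comes the decisive part. Cut off the coxa and repeat the same bend. If retained fluid was responsible, expect the flick to become a creep lasting seconds. Next, free one joint by severing its two neighboring segments at mid-length, leaving both open. A joint with little elasticity will stay bent. Should it snap back, as stone centipede joints can, slit only the ventral membrane to see whether that is the spring.

For now, write: "Extension is passive and independent of trunk pressure, probably through pressure generated locally during flexion." Support for this mechanism is limited, and confirmation needs torque-angle measurements at controlled pressures.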